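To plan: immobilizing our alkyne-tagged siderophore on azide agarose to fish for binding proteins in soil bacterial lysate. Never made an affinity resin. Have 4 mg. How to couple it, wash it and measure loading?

I'll use copper-catalyzed click coupling, but fill the siderophore's metal site first so it can't sequester the catalyst. One equivalent of gallium(III) is my choice, since it mimics iron and ascorbate can't reduce it. I'll confirm the complex by LC-MS.

After a 0.1 mg pilot, I'll couple about 1 mg, aiming for 1–2 µmol per mL of settled resin. The 50% slurry will contain HEPES at pH 7, up to 20% DMSO, 1 mM copper sulfate premixed with 5 mM THPTA, and 10 mM fresh ascorbate, added last. It should rotate overnight, capped, at room temperature, as stir bars grind agarose. Control beads get identical treatment with propargyl alcohol.

I'll wash with ten bed volumes each of buffer, 50% DMSO, 5 mM EDTA (briefly), 1 M NaCl and buffer. EDTA may strip gallium too, so I'll reload with gallium citrate, rinse, and store at 4°C in 20% ethanol.

Loading is siderophore added minus that recovered in the supernatant and washes, measured by HPLC and divided by bed volume. A copper-free sample will reveal mere sticking. If coupling is poor, I'll repeat with more catalyst.

For pulldowns, I'll start with 25–50 µL of beads in EDTA-free lysate, adding mild detergent for membrane receptors. Real binders should be absent from control beads and competed away by excess free complex.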